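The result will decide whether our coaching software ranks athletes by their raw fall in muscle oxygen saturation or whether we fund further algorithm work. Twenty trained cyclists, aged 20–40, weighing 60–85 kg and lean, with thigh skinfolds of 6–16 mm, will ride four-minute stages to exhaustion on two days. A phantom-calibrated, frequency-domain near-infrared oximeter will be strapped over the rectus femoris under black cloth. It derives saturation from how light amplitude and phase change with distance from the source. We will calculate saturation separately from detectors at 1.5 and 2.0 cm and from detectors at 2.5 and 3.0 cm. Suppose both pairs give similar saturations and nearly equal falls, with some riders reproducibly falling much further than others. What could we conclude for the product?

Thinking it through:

Light has to cross skin and fat before it reaches the rectus femoris. A skinfold is a double layer, so our riders have roughly 3–8 mm of covering tissue. Sampling depth is at best about half the source distance, giving around 9 mm for the near pair and 14 mm for the far pair, with much of the sensitivity shallower. Even in these lean cyclists, then, fat occupies a substantial and variable share of the sampled tissue. Because it barely desaturates during exercise, it shrinks the apparent fall. A true 30-point drop would read as 24 if muscle supplied four fifths of the signal, but 12 if it supplied two fifths.

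Would agreement between the pairs rule that out? We might expect the deeper pair to fall further if fat mattered. But each calculation treats layered tissue as uniform, and both look through the same covering with heavily overlapping light paths. Under thin fat, both could mostly see muscle and report large falls. Under thicker fat, both could be heavily diluted and report small ones. Moving outward by one centimetre may therefore change little within a rider while large biases remain between riders. Phantom calibration corrects the instrument's response, leaving this layering untouched.

Stray light is unlikely to matter under black cloth. Random placement errors or uneven effort could create differences, but those should vary between visits, so reproducibility argues against them. Fat thickness, however, is the same on both days, and its effect would repeat as faithfully as real physiology.

We could conclude that the measurement is repeatable, but not that riders with larger falls deoxygenate their muscle more. The risk that raw rankings substantially reflect thigh fat seems high, although we cannot yet say how much of the spread it explains. We should fund the algorithm work, beginning by measuring fat thickness under the probe with ultrasound and testing whether reproducible differences between riders remain after accounting for it.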